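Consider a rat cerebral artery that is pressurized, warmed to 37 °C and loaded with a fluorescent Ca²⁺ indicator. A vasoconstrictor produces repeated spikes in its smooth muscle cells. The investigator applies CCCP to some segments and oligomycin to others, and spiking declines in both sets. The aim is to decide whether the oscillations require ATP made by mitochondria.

Two inhibitors can produce one outcome by different routes. Synthase blockade favours electron leak from the respiratory chain, generating reactive oxygen species (ROS) that can suppress spiking. Crediting all of oligomycin's effect to ATP may thus mistake oxidation for energy failure.

To separate these causes, test vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM) in the presence and absence of the mitochondrial antioxidant MitoTEMPO (10 µM). Record each segment before and after treatment, calculate inhibition as 1 − after/before, and test whether MitoTEMPO reduces it, with the animal as the experimental unit. In parallel, measure total ROS and superoxide, because the latter may not reveal the rise.

Selective relief of oligomycin's inhibition indicates an oxidative contribution, and spiking that continues with the synthase blocked argues against a need for its ATP. Relief with both drugs suggests that ROS may be common to them. Residual inhibition calls for confirmation that the antioxidant worked, followed by ATP measurement.

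The supporting evidence is limited to cool, unpressurized arteries, and laboratories differ. ATP may be limiting in warm, pressurized vessels, so determine the extent of rescue directly.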